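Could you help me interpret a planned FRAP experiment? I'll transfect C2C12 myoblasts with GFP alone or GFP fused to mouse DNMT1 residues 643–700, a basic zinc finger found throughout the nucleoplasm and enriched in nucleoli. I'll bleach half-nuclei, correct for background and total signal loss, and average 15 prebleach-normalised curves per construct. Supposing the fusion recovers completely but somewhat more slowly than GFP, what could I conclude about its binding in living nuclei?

The GFP control differs from your fusion in size as well as binding. Adding 58 residues takes it from about 27 to 34 kDa, which should slow free diffusion by roughly 10%, since diffusion scales with the inverse cube root of mass. That could explain a barely resolved difference, but not a half-time around 1.5 times longer. The basic insert may also concentrate the fusion in the nucleus while GFP remains partly cytoplasmic, but exchange through nuclear pores takes minutes and should barely affect recovery over seconds.

Transfection also introduces plasmid rich in unmethylated CpG, which this CXXC finger binds. To dominate, it would have to rival the millions of unmethylated CpGs in the genome, plus the other available sites. That is unlikely in modestly expressing cells with the distribution you describe, so just avoid very bright cells and unusual foci.

Nucleoli matter more, because a half-nucleus curve includes their exchange. If they occupy roughly a tenth of the nucleus and are enriched two- to threefold, they hold about 20–25% of the signal, enough to contribute appreciably to a modest delay. However, nucleolar retention is itself an interaction within the nucleus, so it limits what you can say about location without undermining the evidence for binding. Measuring nucleoplasmic and nucleolar regions separately in the same movies, favouring cells with few nucleoli near the bleach boundary, will help apportion it.

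Provided the slowing clearly exceeds the roughly 10% expected from size, you can conclude that the domain interacts transiently with relatively immobile nuclear components, with no detectable stably bound fraction on the timescale measured. The averaged curve will not give a residence time or distinguish CpG binding from electrostatic association with DNA or nucleolar RNA. Assigning it to CpG recognition would need a DNA-binding mutant that retains its fold and, ideally, its charge.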